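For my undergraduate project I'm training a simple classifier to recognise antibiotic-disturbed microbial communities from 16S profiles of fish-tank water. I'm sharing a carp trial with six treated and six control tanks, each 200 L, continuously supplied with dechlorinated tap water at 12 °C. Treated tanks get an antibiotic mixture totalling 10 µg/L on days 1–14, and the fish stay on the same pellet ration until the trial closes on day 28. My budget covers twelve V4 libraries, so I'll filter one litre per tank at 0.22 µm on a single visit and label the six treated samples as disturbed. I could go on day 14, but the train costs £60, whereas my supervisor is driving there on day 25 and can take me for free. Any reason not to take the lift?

The lift saves £60, but it moves sampling from the last day of exposure to eleven days after dosing stops. What matters is whether the treated water would still deserve the label "disturbed" by then.

Some possible objections to the later date carry little weight. The ration stays constant, so no feeding change intervenes, and the trial is still running on day 25. Ordinary tank ageing affects controls as well as treated tanks. One litre on a 0.22 µm filter should normally provide enough DNA on either day.

The continuous water supply is harder to dismiss. It carries out both the antibiotics and the suspended bacteria being sampled, while all tanks receive the same incoming water. The flow rate is not given, but even an assumed slow supply of one tank volume per day would leave less than 0.01% of the original water after eleven days in a well-mixed tank. Any remaining signal would then depend largely on altered fish or biofilm communities continuing to shed into the water.

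That could happen. Gut communities can recover slowly after antibiotics, and 12 °C may slow recovery further. However, cold does not slow flushing, and 10 µg/L in total is a low exposure whose effect may be modest even at its peak. Persistence is therefore possible but cannot be relied on.

If the water has recovered, six samples labelled disturbed would look essentially like controls. With only twelve samples and hundreds of taxa, a classifier could still fit chance differences between tanks. If it failed instead, a single visit could not distinguish recovery from an absence of any effect, and no libraries would remain to find out. Day 25 would suit a project on lasting effects, but this one needs the best chance of capturing the disturbance itself.

Pay the £60 and sample all twelve tanks on day 14, before dosing stops. A detectable effect is not guaranteed even then, and loss of signal by day 25 is only a risk, but day 14 is clearly the better use of the only sequencing budget.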